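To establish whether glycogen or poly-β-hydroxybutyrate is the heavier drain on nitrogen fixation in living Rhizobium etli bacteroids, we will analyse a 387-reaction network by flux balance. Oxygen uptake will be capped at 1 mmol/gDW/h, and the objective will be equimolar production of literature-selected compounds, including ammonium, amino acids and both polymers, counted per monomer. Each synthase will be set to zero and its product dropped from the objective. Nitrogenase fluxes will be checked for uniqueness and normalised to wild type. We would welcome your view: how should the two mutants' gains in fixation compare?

Carbon presumably enters as malate or succinate and leaves as CO2, amino acids or polymer. Its electrons go to oxygen, nitrogenase and reduced products. With oxygen capped and carbon plentiful, each polymer's cost depends mainly on the ATP it uses and the electrons it leaves behind.

Making one glycogen residue from two malates costs roughly five or six ATP and is about redox neutral. Making one hydroxybutyrate residue costs essentially no ATP beyond uptake, but releases about three net NAD(P)H, which must be respired or disposed of elsewhere. PHB could therefore be costly if electron disposal is limiting, but respiring those electrons supplies ATP, and nitrogenase can also consume them. Glycogen is likely to be the dearer monomer.

The larger problem arises when these costs become a fixation figure. The equimolar objective ties ammonium, amino acids and both polymers to one flux. Dropping a polymer makes each unit of that bundle cheaper, so more units are made and nitrogenase flux rises in proportion. Roughly, if a polymer takes a fraction f of the limiting resource, its deletion raises fixation by a factor of 1/(1 − f). That fraction is calculated with the polymers forced to form at equal rates. Uniqueness checks and normalisation to wild type both leave this assumption intact.

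In living bacteroids, the drain is the cost per monomer multiplied by the actual synthesis rate. R. etli bacteroids can accumulate abundant PHB, so the rates could differ severalfold, enough to alter the ranking.

The glycogen synthase mutant should therefore show the larger computed gain, with a smaller or negligible gain for the PHB mutant, subject to the network's redox outlets. This ranks costs at an imposed 1:1 ratio and cannot establish which polymer is the heavier drain in vivo. That requires measured synthesis rates as model constraints, or fixation measurements in nodules formed by both mutants.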